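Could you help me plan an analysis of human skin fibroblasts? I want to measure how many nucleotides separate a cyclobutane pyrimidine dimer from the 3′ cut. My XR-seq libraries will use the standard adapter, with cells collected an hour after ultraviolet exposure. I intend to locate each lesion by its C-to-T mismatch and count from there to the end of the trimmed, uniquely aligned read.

In human libraries of this kind, reads of 20–24 nucleotides are followed in the genome by the 3′ adapter's first three bases far more often than chance allows. They were probably shortened by PCR mispriming and subsequent trimming. Truncated reads still align uniquely, so your count risks putting the cut too close to the dimer.

Before counting, look up the three reference bases just past every read's 3′ end, reverse-complementing for minus-strand alignments. Drop each read whose flank matches the adapter's start, however long it is. Exclude matching sites from any background too, and then measure mismatch-to-end distances in what remains.

Will that guarantee true distances? You can count on a substantial reduction in the anomalous short reads, but some survive, leaving an excess of matches to the adapter's first two bases. Be suspicious of unusually close cuts with that flank. Filtering on two bases costs many more reads for little benefit, so stay with three and report the distribution from the retained reads.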